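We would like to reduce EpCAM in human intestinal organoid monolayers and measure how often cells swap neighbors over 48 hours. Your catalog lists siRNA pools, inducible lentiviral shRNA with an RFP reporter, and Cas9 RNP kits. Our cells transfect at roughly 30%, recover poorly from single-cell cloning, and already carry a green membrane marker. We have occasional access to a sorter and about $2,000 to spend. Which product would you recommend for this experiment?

I would choose the inducible lentiviral shRNA with the RFP reporter. It gives you a stable population without cloning, works alongside your green membranes, and lets the monolayer form before EpCAM falls. At 30% transfection, siRNA would leave most cells untreated, with no reliable way to identify the affected ones.

Order three hairpins and a nontargeting control in the same backbone. Check the quote first, because four ready-made viruses could exceed $2,000, while plasmids are usually cheaper if you can package them. Reserve about $500 for an antibody and sorting, and make sure the selection marker differs from any already in your line.

Transduce small organoid fragments with 10 µM Y-27632, allow two or three days of recovery, then select and expand as a pool. Antibiotic selection may spare you the sorter altogether. Titrate doxycycline from 0.1 to 1 µg/mL and keep the two best hairpins, aiming for at least 70% protein loss. Start induction about four days before filming, confirm the timing by staining, and refresh doxycycline every 48 hours. Allow roughly six weeks to establish the lines.

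Image every 10 minutes or so and report completed exchanges per cell per hour across at least three independent cultures, excluding those caused by division or extrusion. Give controls the same doxycycline and match cell density, since crowding strongly affects rearrangement. Check for gaps in the sheet too, as EpCAM loss can weaken it.

Uniform knockdown is the simplest first comparison, but it can look normal if exchange depends on adhesion differences between neighbors. That may not apply to EpCAM, but before concluding it has no effect, mix in parental cells and compare with a nontargeting mixture. Score junctions by which cells are RFP-positive: those losing contact, gaining contact or surrounding the group.

If lentivirus is impractical or knockdown is weak, use Cas9 RNP by electroporation and sort EpCAM-negative cells in bulk 7 to 10 days later. That also avoids cloning, although complete loss may compromise the monolayer more than partial depletion.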